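Watching fly cells finish dividing in the inhibitor MG132, a hasty observer would declare the drug useless. It can arrest them, but needs a head start of half an hour or more, probably for uptake, which some human lines do not.

Toads offered clean and pesticide-treated ground can likewise seem indifferent for an hour, although a full day's recording reveals clear avoidance. The mechanisms differ, but each observation allows too little time for the response.

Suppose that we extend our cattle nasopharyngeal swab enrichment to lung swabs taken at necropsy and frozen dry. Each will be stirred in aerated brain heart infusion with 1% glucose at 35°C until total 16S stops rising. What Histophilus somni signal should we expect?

Here too, the time allowed comes from something other than the target, so lateness could pass for inability. The bulk flora correspond to the prompt human cells, and H. somni to the fly cells or unhurried toads. Suspect a misleadingly weak signal.

From nasopharyngeal swabs, H. somni can increase in this broth despite its textbook need for CO₂ and supplements. Limited evidence puts its peak near 14 hours, against plateaus at 8 for Mannheimia haemolytica and 10 for total 16S. Lung material may differ, so check:

1. Incubate known-positive and known-negative lung swabs individually in 14 mL.
2. Pellet 1 mL at zero, then two-hourly from 8 to at least 16 hours.
3. Plot H. somni qPCR separately for each group.
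4. Harvest where the positives peak, provided that they stand clear of the negatives.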